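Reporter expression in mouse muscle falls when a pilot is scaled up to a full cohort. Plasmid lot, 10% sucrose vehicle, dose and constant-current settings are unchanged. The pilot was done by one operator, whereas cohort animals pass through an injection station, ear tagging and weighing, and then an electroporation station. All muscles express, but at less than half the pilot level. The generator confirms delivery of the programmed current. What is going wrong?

The likeliest problem is the delay between injection and pulsing. Sucrose conducts poorly, so a fresh injection raises local resistance, and a fixed current produces a stronger field where the DNA is. While the mice are tagged and weighed, tissue ions mix in and the bolus disperses. The generator still delivers its current, but at a lower voltage, permeabilizing fewer fibers.

Tag and weigh first, then inject and pulse at one station. Finish each leg before injecting the next, aiming for a consistent interval of under about ten seconds.

To confirm this, have one operator pulse one leg immediately and the other after the cohort's usual delay, in four to six mice. Use separate groups if the reporter is secreted. Check any generator logs first, since lower voltage or resistance in the cohort would support this explanation.

If prompt pulsing doesn't restore expression, consider two other effects of the handoff:

- The electrodes may miss the bolus because the second operator didn't see the injection. Mark the site and fix the needle depth and spacing.
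- Injections may be shallower or leakier. Have the pilot operator inject a few animals for comparison, and fit a depth stop.

Avoid simply raising the current to compensate, because any muscles pulsed promptly could then be damaged.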